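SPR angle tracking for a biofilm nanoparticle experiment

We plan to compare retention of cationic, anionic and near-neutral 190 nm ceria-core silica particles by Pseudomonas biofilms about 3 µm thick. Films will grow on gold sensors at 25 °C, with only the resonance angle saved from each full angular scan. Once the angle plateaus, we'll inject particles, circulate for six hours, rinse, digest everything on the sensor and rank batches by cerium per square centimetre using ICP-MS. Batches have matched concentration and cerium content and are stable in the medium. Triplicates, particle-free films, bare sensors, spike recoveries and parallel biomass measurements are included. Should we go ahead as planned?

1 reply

The first thing I checked was how much of your film the instrument can see. The evanescent field of a conventional gold sensor reaches only a few hundred nanometres, so a 190 nm particle lodged near the top of a 3 µm biofilm is effectively invisible. That would wreck a ranking based on angle shifts, particularly if the cationic particles stick at the outer surface while the others travel deeper. Your ranking, however, comes from digesting everything on the sensor, and ICP-MS counts cerium at any depth. Discarding the full curves therefore costs you nothing essential.

The angle does still decide when you inject, and it can level off once the base is occupied while the film above keeps thickening. A plateau is thus no proof that growth has finished. But every batch gets the same starting rule, and your parallel biomass measurements should expose any differences large enough to distort the comparison. As a consistent cue for injection, it is adequate.

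Next comes cerium that the biofilm never captured, since a whole-sensor digest includes particles stuck to exposed gold or deposited by settling. The batches are stable in the medium, circulate throughout and are rinsed afterwards, all of which limits deposition. The bare sensors will show whether any surface charge favours gold enough to matter, and the particle-free films supply the background.

Finally, ceria inside silica is stubborn to dissolve, and incomplete digestion could depress the totals. To reorder the batches, though, recovery would have to differ between them. They share the same core and shell materials, a thin surface modification is unlikely to control a strong acid digestion, and you already have recovery checks. Matched cerium content also means that more cerium corresponds to more particles.

So yes, go ahead as planned. I am fairly confident that this design will rank retention after rinsing, which is the question you are asking, and I see nothing that calls for additional work.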